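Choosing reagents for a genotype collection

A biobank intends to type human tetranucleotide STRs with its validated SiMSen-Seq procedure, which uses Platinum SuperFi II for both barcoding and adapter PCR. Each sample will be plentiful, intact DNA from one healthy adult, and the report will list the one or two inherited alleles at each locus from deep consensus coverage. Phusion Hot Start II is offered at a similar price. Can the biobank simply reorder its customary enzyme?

Polymerases that both proofread and carry a DNA-binding domain can, in their respective buffers, differ twofold in stutter. These two are such a pair. When unpurified barcoding mix enters a SuperFi II adapter PCR, Phusion Hot Start II barcoding leaves roughly 1–2% of consensus reads one repeat short, averaged over tetranucleotide loci, and SuperFi II barcoding leaves about twice that. The difference matters when a real allele may be as faint as the stutter, as with a trace contributor to a mixture. Such work should begin with the Phusion system.

The biobank, however, is reporting inherited alleles from ample single-source DNA. Each allele of a heterozygote will supply around half of the consensus reads at its locus, and a homozygous allele will supply nearly all. A by-product of a few percent is easily told apart from either. Halving it would leave the reported genotypes unchanged, while a new enzyme would require fresh validation.

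Stutter does not limit these calls. The biobank should reorder SuperFi II and type the collection with its established thresholds and routine controls.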